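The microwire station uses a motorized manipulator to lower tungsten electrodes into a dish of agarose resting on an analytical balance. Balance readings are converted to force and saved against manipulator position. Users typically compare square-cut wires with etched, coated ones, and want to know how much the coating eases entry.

These wires differ in tip as well as surface, so a lower force cannot simply be credited to the coating. Blunt ends can drive conical cracks and compress the gel, making force build tens of times faster than it does along a straight crack. Reducing friction can also lower the peak severalfold.

1. Prepare coated and bare wires with each tip, so that only one feature changes at a time.
2. Take the bluntest wire to full depth first, to confirm that the balance has range to spare.
3. Video every condition from the side with DiI at 2 mg/mL in ethanol. This matters most, because the dye reveals crack shape, which even a coating might change.
4. Log the upward stroke. A reading well below baseline suggests friction or adhesion is lifting the gel.
5. Fit each post-puncture slope and compare coatings within the same imaged mode, since pooling confuses fracture with drag.

Evidence for tungsten is preliminary and agreement between labs is uneven, so check the pattern with your own wires.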